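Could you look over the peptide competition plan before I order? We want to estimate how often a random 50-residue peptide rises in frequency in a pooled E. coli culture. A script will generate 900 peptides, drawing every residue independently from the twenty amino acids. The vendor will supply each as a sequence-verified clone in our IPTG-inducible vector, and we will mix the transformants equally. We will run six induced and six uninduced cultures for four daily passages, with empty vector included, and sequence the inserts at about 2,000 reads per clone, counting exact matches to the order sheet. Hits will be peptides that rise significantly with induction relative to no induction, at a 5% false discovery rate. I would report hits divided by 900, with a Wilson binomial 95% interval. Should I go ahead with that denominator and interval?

Your 900 peptides are independent draws from the population you want to describe, and each gets one call under the same rule. That is the setting a binomial interval is meant for. The six cultures per arm improve each call without changing the number of peptides sampled.

The denominator would be doubtful if some designs never entered the competition, or if the reads represented something other than what you ordered. Here every clone is supplied sequence-verified and mixed equally, and drawing amino acids directly means there are no premature stops. Exact matching keeps sequencing errors from becoming extra peptides. It will discard some good reads, and PCR may favor some inserts, but those biases should be much the same for a given insert in both arms and largely cancel. At about 2,000 reads per clone, an appreciable rise is unlikely to be lost in counting noise. A peptide that vanishes because it is toxic is a legitimate non-hit and belongs among the 900.

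Read counts measure share of the pool, so a harmless peptide can rise when induction slows its competitors. That would matter for a claim that the peptides improve growth, but you are asking how often they rise in frequency, and the empty vector already shows how a clone without a peptide fares. A host mutation that helps a clone regardless of induction should likewise be largely removed by the uninduced comparison.

Sharing a pool and a false discovery threshold does couple the calls somewhat. With 900 equally mixed clones and only four passages, I expect that to be minor beside the uncertainty from which sequences you happened to draw. Some small effects will be missed and a few hits may be false, but your proportion is explicitly the fraction meeting this test under these conditions. Wilson also behaves well if hits turn out to be rare.

So yes, go ahead and order, and report hits divided by 900 with the Wilson 95% interval. I am confident that both suit your question.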